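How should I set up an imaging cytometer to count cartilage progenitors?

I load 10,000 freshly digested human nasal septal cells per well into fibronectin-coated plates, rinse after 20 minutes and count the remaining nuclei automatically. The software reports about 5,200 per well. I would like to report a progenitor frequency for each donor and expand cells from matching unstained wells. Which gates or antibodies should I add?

Most people would first tighten the gates or wash harder until the count approached 1–10%, then add CD49e. That would force your data towards progenitor or joint cartilage figures that do not describe septal attachment. Around half of these cells can stick, so 52% is plausible on any instrument. Fibronectin captures more than progenitors, and CD49e can be barely detectable in a digest that binds well. Report your number as percentage attached.

Here is how I would run it.

1. Predict 0.55 times the viable load, which is 5,500 per well, and treat 3,500–7,000 as a working range.

2. Pool each well's supernatant and rinses, count the cells and subtract from the load. Compare this with your images, remembering that pipetting losses make subtraction read high.

3. Size the expansion from the upper figure. At 5,000 cells/cm², each well's 7,000 cells would need 1.4 cm².

4. Culture the rinsed-off cells and some untouched suspension too. This matters most, because without them you cannot tell whether attachment achieved anything.

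5. Image CD44 and CD90 on fresh cells and again at first passage. Expect most cells in all three cultures to turn positive, and expect broadly equal growth.

6. At a common passage, put each population into alginate for 21 days, then assay glycosaminoglycan and stain the matrix. The attached fraction has not been shown to beat unsorted cells here.

7. Measure collagen I and II RNA, and induce bone, fat and cartilage side by side. Collagen results point in opposing directions, and it is unresolved whether the rinsed-off cells are multipotent.

8. To estimate progenitor frequency, plate at low density, isolate clones and test which keep proliferating. Individual clones may have advantages that the bulk fraction lacks.

These expectations rest on little evidence, and not every lab sees the same thing. Digestion, coating and rinsing can all shift attachment, so hold them constant and check several donors in your own plates.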